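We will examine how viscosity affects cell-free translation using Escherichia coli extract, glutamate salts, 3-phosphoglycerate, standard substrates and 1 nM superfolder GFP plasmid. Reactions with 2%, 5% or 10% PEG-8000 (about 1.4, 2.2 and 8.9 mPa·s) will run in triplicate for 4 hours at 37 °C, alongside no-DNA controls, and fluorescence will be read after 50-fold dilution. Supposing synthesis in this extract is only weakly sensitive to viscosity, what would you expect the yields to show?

PEG-8000 thickens a solution, but it also excludes volume, strengthens macromolecular association and, at higher concentrations, precipitates proteins. In E. coli extracts, a few percent often helps expression, whereas 10% usually inhibits it strongly.

Yields are therefore unlikely to be flat even if viscosity matters little. I would expect good synthesis at 2%, similar or lower synthesis at 5%, and a marked fall at 10%. That would resemble a viscosity effect, and neither the no-DNA controls nor dilution before reading could distinguish the two. Add a PEG-free reaction and match viscosities with chemically different thickeners, such as Ficoll and sucrose. Attribute changes to viscosity only if the yields follow a common curve.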